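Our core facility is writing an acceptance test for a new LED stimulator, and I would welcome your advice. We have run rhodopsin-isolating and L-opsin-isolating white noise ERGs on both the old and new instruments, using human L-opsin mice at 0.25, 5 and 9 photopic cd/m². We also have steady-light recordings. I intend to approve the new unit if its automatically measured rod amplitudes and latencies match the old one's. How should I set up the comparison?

Make waveform polarity your first criterion. Within about 2.5 to 10 cd/m², rhodopsin stimulation can evoke a sign-reversed, nearly full-strength cone-like response, so both instruments could agree on false "rod" peaks.

For each instrument, derive responses from pigment excitation. Compare those exceeding noise with the dimmest rod waveform and the negated L-opsin waveform at matching luminance, using signed correlation. Set rod tolerances only where the rod shape persists, and document inverted levels separately, as recorded. Reversal alone should not fail the unit. Evidence across laboratories is inconsistent, so check for it on both rigs.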